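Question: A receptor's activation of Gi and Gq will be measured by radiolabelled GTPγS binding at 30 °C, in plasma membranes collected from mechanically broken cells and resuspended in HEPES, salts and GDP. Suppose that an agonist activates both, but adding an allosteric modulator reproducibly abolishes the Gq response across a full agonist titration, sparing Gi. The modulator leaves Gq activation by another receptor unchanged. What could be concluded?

Model answer: One partner drops out in a cell-free assay, which raises the question of whether simplification has removed something it needs. Interactions can weaken when proteins lose the neighbours that support their shape. A receptor purified in detergent can thus lose a single G protein response under a single ligand condition, mimicking selectivity until it is retested in lipid.

That explanation requires the bilayer to have been replaced. Here the cells are broken mechanically and the buffer contains no detergent, so the receptor remains in its own membrane. The second receptor also excludes direct inhibition of Gq. The ordinary reading holds: report that, with this agonist and in these membranes, the modulator makes the receptor selective for Gi over Gq.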